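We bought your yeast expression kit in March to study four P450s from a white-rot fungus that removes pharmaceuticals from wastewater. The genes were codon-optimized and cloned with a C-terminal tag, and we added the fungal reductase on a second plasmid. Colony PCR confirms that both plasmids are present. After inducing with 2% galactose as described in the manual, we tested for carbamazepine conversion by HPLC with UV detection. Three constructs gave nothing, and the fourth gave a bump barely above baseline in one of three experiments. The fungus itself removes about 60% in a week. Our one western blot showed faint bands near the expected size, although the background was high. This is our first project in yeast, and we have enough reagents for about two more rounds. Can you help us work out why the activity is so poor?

The likeliest problem is too little active enzyme, compounded by a difficult substrate. The fungus needs a week for 60% removal, so conversion in yeast could easily fall below UV detection. These may also be the wrong enzymes, since white-rot fungi often have over 100 P450s.

Before using more reagents, send saved extracts for LC-MS, looking for carbamazepine-10,11-epoxide and hydroxylated products at m/z 253. An epoxide standard will help identify that bump.

Use round one to check expression. Keep selection for both plasmids, preculture in raffinose because leftover glucose blocks induction, and induce for 24 hours at 20 to 25 °C with 0.5 mM 5-aminolevulinic acid. Blot microsomes beside a reductase-only control to see whether the bands are real. A CO difference peak at 450 nm indicates folded P450, though low expression can leave it undetectable, and cytochrome c reduction above untransformed yeast confirms the reductase.

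In round two, feed dense triplicate cultures 50 to 100 µM carbamazepine for 72 hours, prioritizing construct four and including the reductase-only control. Extract cells and medium together with ethyl acetate, concentrate, and use LC-MS. If the cultures are blank, try carbamazepine on frozen microsomes from round one, with and without NADPH, since one format may miss activity that the other detects.

Meanwhile, test the fungus with 1 mM 1-aminobenzotriazole, a P450 inhibitor, and include killed mycelium. Unchanged removal points toward other enzymes or sorption. If P450s are implicated, replace the membrane anchors of poor expressers, or choose new candidates if yours express well but remain inactive.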